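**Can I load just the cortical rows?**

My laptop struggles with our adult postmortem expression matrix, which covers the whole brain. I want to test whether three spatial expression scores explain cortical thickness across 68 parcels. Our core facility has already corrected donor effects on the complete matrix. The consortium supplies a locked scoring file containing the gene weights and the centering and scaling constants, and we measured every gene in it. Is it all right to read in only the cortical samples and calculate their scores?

Yes, you will get exactly the same cortical scores.

Dropping other structures matters when you are learning gradients by partial least squares of expression against coordinates. Differences among cortex, subcortex, brainstem, and cerebellum then help determine the gene weights, and removing them can leave gradients that explain cortical maps less well.

Your weights and constants are locked, and donor correction is finished. Each sample's scores are t = ((x − μ)/s)R, where x is its expression, μ and s are the supplied constants, and R is the supplied weight matrix. No other row enters that calculation, so loading the cerebellum cannot change it.

Read the cortical rows, put the genes in the file's order, and apply the formula without recomputing μ or s. Interpolate the scores onto the surface and average them in the same 68 parcels as thickness. Then regress thickness on all three together. Use a spin test for significance, and compare with a model containing only coordinates to see whether expression offers more than location does.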